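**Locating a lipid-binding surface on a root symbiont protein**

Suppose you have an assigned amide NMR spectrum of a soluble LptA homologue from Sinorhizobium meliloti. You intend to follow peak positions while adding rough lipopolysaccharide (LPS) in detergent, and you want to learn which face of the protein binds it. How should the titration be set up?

**Change the starting ligand.** Rough LPS can leave a real binder's spectrum unchanged, detergent notwithstanding. Smooth LPS, with its O-antigen attached, produces small but usable shifts in soluble E. coli transport proteins at 0.8 mg/mL. That holds for one laboratory-purified serotype, O157:H7, so treat it as the first thing to try with your homologue. An advantage under identical conditions is unproven, as is any explanation based on dispersal or chemistry. Smooth LPS aggregates too, and smaller particles need not release more monomer.

**Dose cautiously.** Take a reference spectrum, add about 0.1 mg/mL without detergent, and give a control sample equal volumes of buffer. Before each increase, calculate every peak's intensity as a fraction of its reference. Certain sugar- or membrane-binding proteins lose whole domains of signals, and cutting the dose may yield no shifts.

**Act on the spectrum.** If a domain disappears, report that domain without naming a site. If nothing changes by 0.8 mg/mL, use another binding assay. If peaks stay strong up to that dose, map the clusters of shifts exceeding two standard deviations.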